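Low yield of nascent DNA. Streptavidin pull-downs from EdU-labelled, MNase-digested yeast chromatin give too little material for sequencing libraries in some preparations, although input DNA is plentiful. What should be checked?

Check the click reaction first, since oxidised ascorbate is a common cause of intermittent failure. Dissolve it just before use and add it last. Reasonable conditions are 1 mM copper sulphate premixed with 5 mM THPTA, 25 to 50 µM biotin azide and 10 mM sodium ascorbate for 30 to 60 minutes. Clean up the DNA beforehand, because EDTA or EGTA from the MNase stop binds copper.

Next comes variable labelling. Input can be plentiful even when few cells were replicating during the pulse, so check budding and DNA content for each culture. If release from alpha factor varies, wash more thoroughly and add Pronase. If failures follow one strain, confirm that it retains both thymidine kinase and the nucleoside transporter.

The third suspect is leftover biotin azide, which competes for streptavidin. Add a second cleanup before capture, using about 1.8 volumes if you use SPRI beads, as low ratios lose mononucleosomal DNA. Also compare the MNase ladders, since overdigestion can preferentially destroy nascent chromatin.

The quickest way to separate these is a streptavidin-HRP dot blot of equal amounts of clicked DNA from good and poor preparations, alongside their unbound fractions and a no-EdU control. If a weak signal recovers after clicking again with fresh reagents, the chemistry was at fault. If it stays weak, suspect labelling. Strong signal in the unbound fraction means capture failed, whereas good depletion with little recovered DNA points to elution. In that case, ligate adapters before capture and amplify directly from the beads.

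Before discarding anything, run qPCR on a little of the adapter-ligated material, since short pulses can give usable libraries from DNA undetectable by Qubit. Aim for at least tenfold enrichment over the no-EdU control. If yield is still limiting, pool pull-downs or use two to four times as many cells before lengthening the pulse, which costs time resolution.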